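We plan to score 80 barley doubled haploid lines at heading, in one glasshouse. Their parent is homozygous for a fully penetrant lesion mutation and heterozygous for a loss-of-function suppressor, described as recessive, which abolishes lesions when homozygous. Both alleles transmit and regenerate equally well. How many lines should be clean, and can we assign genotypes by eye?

Best answer: Predicting a family from the label "recessive" can be risky, because dominance varies with trait and background. In Arabidopsis atips1, one defective SID2 copy prevents lesions, probably by holding a signal below a threshold. A selfed heterozygote therefore gives three clean plants per lesioned one, and most clean plants aren't double homozygotes.

That reversal needs heterozygotes among the plants being scored. Each of your lines comes from a single gamete whose chromosomes were doubled, so you have none, and dominance cannot affect the ratio.

Expect about 40 clean and 40 lesioned lines, give or take sampling. Score them as usual, and record the clean ones as double homozygotes.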